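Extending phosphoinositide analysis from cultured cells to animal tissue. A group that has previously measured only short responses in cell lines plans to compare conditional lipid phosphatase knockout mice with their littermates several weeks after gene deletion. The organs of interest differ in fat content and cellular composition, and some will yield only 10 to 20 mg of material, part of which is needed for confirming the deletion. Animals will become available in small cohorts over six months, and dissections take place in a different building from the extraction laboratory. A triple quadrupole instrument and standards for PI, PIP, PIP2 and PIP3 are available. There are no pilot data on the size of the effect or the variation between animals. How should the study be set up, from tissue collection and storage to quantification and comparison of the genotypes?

Start with a pilot, then run genotype-balanced blocks, freezing tissue where you dissect.

1. Use spare tissue to check spike recovery and linearity over roughly 1 to 10 mg per organ. Fatty organs may need less input or a neutral solvent pre-extraction. PIP3 may be undetectable without stimulation.
2. Estimate variance from four or five mice per genotype, then power for the smallest worthwhile effect. A 30% difference with a 20% CV needs about eight per group.
3. Match littermates for sex, induction treatment, feeding and collection time. Standardize euthanasia and organ order, and freeze immediately in liquid nitrogen, since ischemia rapidly changes phosphoinositides.
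4. Transport on dry ice and store at −80 °C. Pulverize frozen and split the powder for lipids, protein and deletion testing. Unrecombined cells dilute the effect, so check composition histologically in spare animals.
5. Quench about 5 mg in cold acidified chloroform/methanol with all four standards. Extract, wash promptly and methylate for LC-MS/MS. TMS-diazomethane can be fatal if inhaled, so use a hood.
6. Process blinded, keeping littermates together. Include blanks and aliquots of one pooled tissue powder in every batch to track drift.
7. Report standard-corrected amounts per protein and relative to PI, surveying acyl species in each organ. Weeks of deletion could shift PI itself, so read the ratios as abundance only if PI per protein is similar between genotypes. Analyze log values by organ, with mouse as the replicate, genotype and sex as fixed effects and litter as random.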